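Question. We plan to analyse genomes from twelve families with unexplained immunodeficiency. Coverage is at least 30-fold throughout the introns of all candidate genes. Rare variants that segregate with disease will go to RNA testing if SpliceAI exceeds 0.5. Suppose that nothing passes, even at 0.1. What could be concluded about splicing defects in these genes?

Model answer. Poor intronic coverage is the obvious worry, but the stated depth disposes of it. More serious is that one test holds a veto. When some true cases lack what a compulsory test detects, they disappear together. Biochemists meet this when they insist that two proteins each pull the other out of an extract: real partners often work in only one direction, possibly because the tag used for capture is buried.

The vetoed class here is branchpoint variants. Why they score poorly is unknown, but damaging ones can score zero, so even 0.1 may discard a family's causal allele. We could conclude only that SpliceAI predicts no defect.

These variants need their own route to the bench. Annotate the segregating variants with BPHunter, which uses mapped branchpoints, and keep those scoring at least 3 out of 10. Favour changes at the branchpoint or position −2, especially where the intron has only one branchpoint. Separately flag acceptor dinucleotides created between the branchpoint and the natural acceptor. Test both classes for exon skipping and intron retention, with no SpliceAI requirement.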